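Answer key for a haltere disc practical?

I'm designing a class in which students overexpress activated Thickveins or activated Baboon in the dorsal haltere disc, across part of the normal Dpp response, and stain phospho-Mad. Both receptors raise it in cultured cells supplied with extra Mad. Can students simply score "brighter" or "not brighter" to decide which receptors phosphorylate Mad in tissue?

Each image records the disc's own BMP signal plus whatever the transgene adds or removes. In the wing pouch, activated Baboon wipes out that signal, in my opinion by monopolizing the shared receptor Punt. Halteres may follow suit, so include "dimmer".

Have students measure the normal peak dorsally relative to ventrally, against driver-only discs stained together. To ask whether Baboon can generate phospho-Mad, supply larvae with its preferred substrate, dSmad2, knocked down, with and without Baboon. Add that combination with Thickveins knockdown to test independence. Grade suppression and production as separate answers.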